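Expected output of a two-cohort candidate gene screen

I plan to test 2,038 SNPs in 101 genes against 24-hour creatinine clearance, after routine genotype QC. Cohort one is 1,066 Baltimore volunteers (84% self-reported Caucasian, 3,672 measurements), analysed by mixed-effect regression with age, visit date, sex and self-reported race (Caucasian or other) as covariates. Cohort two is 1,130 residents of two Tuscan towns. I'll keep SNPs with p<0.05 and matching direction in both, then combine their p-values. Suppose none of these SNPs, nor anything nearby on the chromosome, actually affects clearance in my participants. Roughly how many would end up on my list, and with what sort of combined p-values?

The usual calculation was built for unrelated people of uniform ancestry, each measured once, and it relies on null p-values being uniform and independent between cohorts. Under those conditions, a SNP passes both tests with matching direction with probability 0.05 × 0.05 × 0.5, or 0.00125. Across 2,038 SNPs, that gives about 2.5.

These participants depart from that ideal in ancestry and possibly kinship. A two-level race covariate leaves some structure in Baltimore, and two small towns may contain relatives. However, the covariate removes the main ancestry contrast, and whatever remains within Baltimore's minority group has little reason to recur in the same direction in Tuscany. A plausible 10% inflation of the test statistics in both cohorts would raise each pass rate to about 0.06 and the expected list to about four. Reaching ten would require roughly 40% inflation in both, which is unlikely at these sample sizes.

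The repeated Baltimore measurements would cause serious inflation if treated as 3,672 independent observations, but a mixed model with a participant effect accounts for them. The SNPs are also correlated, at about twenty per gene. That leaves the expected count unchanged, although hits will tend to arrive in clusters, making both an empty list and a longer one more likely.

The list should therefore hold about two or three SNPs, with anything from zero to six or so unsurprising. Their combined p-values will look impressive because both inputs were selected for being small. Two results at exactly 0.05 give about 0.006 by Stouffer's equally weighted method or 0.017 by Fisher's, and typical survivors will be around 0.001 to 0.005, with the best often in the 0.0001 to 0.001 range. Only about one such screen in twenty, or fewer, would yield a SNP below the Bonferroni threshold of 2.5 × 10⁻⁵.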